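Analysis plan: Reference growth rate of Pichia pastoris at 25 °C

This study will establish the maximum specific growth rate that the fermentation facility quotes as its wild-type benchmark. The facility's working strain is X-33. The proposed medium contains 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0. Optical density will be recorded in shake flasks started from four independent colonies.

The benchmark will be taken from Y-11430 (CBS7435), and X-33 will be reported separately. Although supplied as wild type, X-33 differs from that ancestor by an impaired His4 (C557G) and more than 70 further mutations acquired through GS115. It grows slowly when histidine is absent, so the proposed medium alone risks understating its maximum.

Both strains will be tested with filter-sterilized L-histidine at 0, 40 and 80 mg/L, with each preculture matching its main culture. OD600 will be measured hourly. For each flask, µ will be the slope of ln(OD600) against time, excluding lag and deceleration.

The X-33 rate at 40 mg/L will be accepted as its maximum provided that 80 mg/L does not increase it. Failing that, the dose will be doubled again. Because the magnitude of the bias is not well established, it will be estimated here as 1 − µ(unsupplemented)/µ(supplemented).

Y-11430 is expected to respond little to histidine. Any strain difference persisting at a sufficient dose will be read as suggesting effects of the other mutations. Every reported rate will specify strain, supplement and confidence interval.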